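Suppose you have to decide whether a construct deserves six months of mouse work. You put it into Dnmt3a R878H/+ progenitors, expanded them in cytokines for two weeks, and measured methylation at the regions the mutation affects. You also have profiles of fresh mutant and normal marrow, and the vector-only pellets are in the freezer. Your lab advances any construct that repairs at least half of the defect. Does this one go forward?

You can't say until you sequence those pellets. R878H/+ cells keep some DNMT3A activity, and they regain methylation in culture unaided, probably because the enzyme stays abundant. A comparison with fresh marrow credits that gain to your construct.

So calculate (treated − C)/(W − C), where C is the same-day vector control and W is fresh wild type. Imagine fresh mutant at 30%, wild type at 70% and treated at 54%. That looks like 60% repair. But if C is 50%, your construct closed only a fifth of the remaining gap, and it doesn't advance.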